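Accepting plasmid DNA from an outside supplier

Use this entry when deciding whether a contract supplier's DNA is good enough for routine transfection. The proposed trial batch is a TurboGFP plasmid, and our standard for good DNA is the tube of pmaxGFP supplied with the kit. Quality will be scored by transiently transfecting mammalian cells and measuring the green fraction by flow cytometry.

1. Order pmaxGFP itself as the trial batch. TurboGFP gives dimmer cells and fewer positives than the kit GFP in transient mammalian transfections, so the proposed batch could fail despite good DNA.
2. Transfect equal amounts of supplier and kit DNA in parallel. With insert and backbone identical, the preparation is what differs.
3. Read intact cells at 48 hours against a nonfluorescent plasmid control, which establishes background.
4. Accept the supplier when its preparation roughly equals the kit's in percent positive and intensity of positives.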